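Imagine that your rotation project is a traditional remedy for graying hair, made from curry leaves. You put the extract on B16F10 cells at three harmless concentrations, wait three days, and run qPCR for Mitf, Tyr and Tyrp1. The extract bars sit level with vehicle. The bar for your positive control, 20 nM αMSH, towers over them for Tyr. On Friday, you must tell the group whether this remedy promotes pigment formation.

Say "inactive" on Friday, and you may throw away an amplifier because you tested it with no input. In the body, keratinocytes supply melanocytes with signals such as αMSH. You left the keratinocytes out. And that towering control? It shows only that the cells respond when you hand them a signal.

So give them a whisper of one. Titrate αMSH and find the most you can add without shifting transcripts, tyrosinase or melanin. Start looking around 0.2 nM, because a full dose could drown out the effect. Now run four conditions for 72 hours: vehicle, low hormone, extract, and both together. The comparison that matters most is both together against low hormone alone. Calculate 2^(−ΔΔCt), and test the interaction by two-way ANOVA on ΔCt. If only the combination responds, you have a potentiator, which you should confirm with enzyme and melanin assays.

You could also add keratinocytes, though co-culture may be less sensitive. The evidence here is slim, so I can't promise that your extract will respond. Those four conditions are how you find out.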